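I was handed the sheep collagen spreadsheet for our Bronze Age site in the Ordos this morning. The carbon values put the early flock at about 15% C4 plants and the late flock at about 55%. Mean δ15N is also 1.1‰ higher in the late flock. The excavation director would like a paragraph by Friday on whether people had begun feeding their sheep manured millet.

Before writing anything, I need to take off the nitrogen rise those sheep could have got from weeds. In semi-arid northern China, wild C4 herbs can run about 2.3‰ above neighbouring C3 herbs, so two isotopes climbing together need not involve a field.

The expected rise is that offset times the change in C4 fraction: 2.3 × (0.55 − 0.15), or about 0.9‰. That leaves me just 0.2‰.

Which plants they ate matters a lot. An offset of 1‰, plausible for foxtail grass, leaves 0.7‰, while 5‰, plausible for amaranth, leaves −0.9‰. I still have to carry through the errors on the diets and flock means, and use nitrogen shares if the forages differ in protein. Unless the remainder clears zero, I'll write that wild forage can account for the change, though millet feeding isn't ruled out.

I shouldn't lean too hard on a borrowed offset, since other labs get mixed results. I'll try zero and negative values too, and ask for local wild plants, gazelle bones and charred millet to check against.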